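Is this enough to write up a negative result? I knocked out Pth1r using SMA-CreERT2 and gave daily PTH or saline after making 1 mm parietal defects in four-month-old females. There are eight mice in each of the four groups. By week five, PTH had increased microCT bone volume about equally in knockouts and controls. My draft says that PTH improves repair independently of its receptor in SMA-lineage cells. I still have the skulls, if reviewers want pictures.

Section those skulls before you keep that sentence. Your Cre mostly misses the dural surface, and that is where around 60% of the new bone grows. Those cells can go on responding to PTH, while old bone also pads the scan. You could lose half the bone at the targeted sites and see only a several percent dip overall.

Decalcify with both surfaces intact and take sagittal H&E sections through the middle of each hole. Include 0.5 mm of flank, or a longer fixed length if new bone extends farther. Find the old cortex from the cement line and collagen orientation, then draw separate outlines for outer surface, leading edge and dural new bone. Each mouse contributes one mean per location.

Before measuring, commit to the locations labeled in injured reporters on your exact tamoxifen regimen as primary. Expect these to be the outer surface and edge. At each, fit area against genotype, treatment and their interaction. The interaction tells you whether deletion blunts the PTH response. A blunted response there, with dural bone preserved, would overturn your draft's conclusion.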